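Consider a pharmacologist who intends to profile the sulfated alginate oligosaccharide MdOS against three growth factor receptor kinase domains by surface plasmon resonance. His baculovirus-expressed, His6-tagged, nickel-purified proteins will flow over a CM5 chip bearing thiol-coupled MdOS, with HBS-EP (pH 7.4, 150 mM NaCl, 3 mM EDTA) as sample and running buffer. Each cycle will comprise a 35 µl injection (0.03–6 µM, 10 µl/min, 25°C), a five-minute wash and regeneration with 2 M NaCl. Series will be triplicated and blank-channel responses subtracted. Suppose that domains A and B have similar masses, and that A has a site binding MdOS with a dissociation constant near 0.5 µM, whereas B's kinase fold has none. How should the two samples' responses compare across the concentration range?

It helps to follow a protein molecule through your cycle. It leaves purification with an exposed His6 tag, possibly carrying a little nickel, waits in HBS-EP, and then passes over a strongly anionic surface during a 3.5-minute injection.

Could the tag bind MdOS and make B look positive? It would need substantial positive charge or a metal bridge. Histidine's pKa is roughly 6 to 6.5, so at pH 7.4 the six residues together average less than one positive charge. The 150 mM salt screens that weak attraction, and 3 mM EDTA sequesters residual nickel. Appreciable tag binding at 6 µM or below is therefore unlikely.

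The protein also has to arrive folded, but neutral saline and minutes at 25°C are mild conditions. It meets 2 M NaCl only after measurement, and each cycle brings fresh protein. The covalently attached oligosaccharide experiences every regeneration, but has no fold to lose.

You should therefore see A give a concentration-dependent, saturating response, while B stays near baseline after blank subtraction. If the injections approach equilibrium, A should reach about 6% of its maximum at 0.03 µM, 50% at 0.5 µM and 92% at 6 µM, then decline during the wash. Slow association would leave the lowest concentrations somewhat below those values. Because the masses are similar, the contrast reflects how much of each domain binds.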